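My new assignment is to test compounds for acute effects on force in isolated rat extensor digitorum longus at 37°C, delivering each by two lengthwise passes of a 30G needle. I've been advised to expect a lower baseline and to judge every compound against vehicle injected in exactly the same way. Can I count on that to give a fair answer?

Yes, I can. The procedure lowers maximal specific force by about 30% within minutes, and it does so even when the needle is dry. Compound and vehicle muscles both carry that loss, so the difference between them is a valid measure of the compound. Against uninjected muscle, even an inert substance would look harmful.

Matching the injections doesn't give the lost force back. I still need to plan around 0.7 times our uninjected value, hold the passes and handling constant, and test at 100–200 Hz, where damage shows clearly. I'll also run untreated and needle-only muscles on the same clock. The gap between those two measures the whole procedure, and any further gap between needle-only and vehicle measures the fluid.

Should I need stronger muscles, a handling-only group would show what to try first: a gentler grip if handling alone weakens them, and otherwise fewer or shorter passes. For this job a fair comparison is enough, so I'll schedule all four groups and score each compound against injected vehicle.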